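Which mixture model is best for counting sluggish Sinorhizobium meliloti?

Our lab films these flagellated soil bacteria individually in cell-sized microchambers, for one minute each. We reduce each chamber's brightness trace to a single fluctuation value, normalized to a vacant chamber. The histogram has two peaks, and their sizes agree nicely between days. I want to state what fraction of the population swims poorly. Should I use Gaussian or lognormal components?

What you feed the model matters more than its shape. In chambers that small, one bacterium can be lively for a while and then barely move, possibly because the walls hinder flagellar bundling. Either model would mistake a cell caught mostly in a quiet stretch for a poor swimmer, and would do so just as consistently tomorrow.

Replace each single value with a time course, M(t), equal to the brightness SD over a rolling 5 seconds divided by the vacant-chamber SD. Look for individuals that occupy both levels. If none do, your original scores are adequate.

Otherwise, histogram the rolling values with equal weight per cell. Provided two peaks remain, fit two Gaussians and define "slow" as below their weighted intersection. Count the cells that are nearly always slow, nearly never slow, or switching, using 90% and 10% of windows as unvalidated first guesses. Your answer is the first count divided by all cells. The others can swim fast, and their quiet stretches belong in a separate figure for time spent slow across all cells.

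One minute may be too brief. Reanalyze progressively longer portions, and if your answer keeps dropping, treat it as a ceiling and film for longer.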